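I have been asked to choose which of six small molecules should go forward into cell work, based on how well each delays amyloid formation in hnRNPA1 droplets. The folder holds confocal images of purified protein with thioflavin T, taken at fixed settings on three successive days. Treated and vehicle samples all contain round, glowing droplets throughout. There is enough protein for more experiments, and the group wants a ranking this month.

Before ranking anything, I need a whole-sample thioflavin T (ThT) half-time for each treatment. Droplets glow from birth and can keep their shape and apparent brightness while the sample forms amyloid. These pictures could therefore make a useless compound look fully protective.

I will read sealed wells with 15 µM ThT every 15 minutes from mixing, at 440 nm excitation and 485 nm emission, matching temperature and agitation. Each compound gets its own dye blank. For curves that clearly exceed drift, I will calculate f = (F − F0)/(Fplateau − F0), with F0 taken from fresh droplets, and find when f reaches 0.5. My ranking will use that time divided by the vehicle's, across independent preparations. Unfinished curves need longer runs, and flat ones get the label "no conversion detected."

A compound might merely quench or displace the dye, so I also want negative-stain electron micrographs of fresh and aged material. A convincing hit should have few fibrils at a time when the vehicle has gained plenty of unbranched ones. Only then will I recommend it for cells.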